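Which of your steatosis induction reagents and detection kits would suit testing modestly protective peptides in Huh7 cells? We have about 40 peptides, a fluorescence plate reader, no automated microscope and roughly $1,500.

I don't sell reagents, but I'd use oleate and palmitate on fatty acid-free BSA, screen with Nile Red and Hoechst, and confirm hits with an enzymatic triglyceride assay. These are rough allowances, so check current prices:

- Allow $350 for the fatty acids and BSA. Ready-made conjugates, such as Cayman's, are easier if you haven't dissolved palmitate before.
- Allow $400 for dyes and black, clear-bottom 96-well plates. Lonza's AdipoRed is a convenient Nile Red alternative.
- Reserve $600 for confirmation with a colorimetric or fluorometric triglyceride kit. Promega's Triglyceride-Glo is another option if your reader measures luminescence.

Load cells for 24 hours with 2:1 oleate to palmitate. Pilot 100 to 600 µM total and choose a dose giving about half the maximal signal, since heavy loading hides modest protection. Wash, stain with about 1 µg/mL Nile Red, and read near 485 nm excitation and 570 nm emission. Normalize to Hoechst and flag wells with cell loss.

Test each peptide at one concentration, perhaps 10 µM, in triplicate on three separate days. That takes about three plates per run, avoiding edge wells. Include BSA and loaded vehicle controls on each, and put the remaining money toward a lipid-lowering control such as triacsin C.

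If by protection you mean survival, use palmitate alone and read resazurin instead, because oleate itself reduces palmitate toxicity.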